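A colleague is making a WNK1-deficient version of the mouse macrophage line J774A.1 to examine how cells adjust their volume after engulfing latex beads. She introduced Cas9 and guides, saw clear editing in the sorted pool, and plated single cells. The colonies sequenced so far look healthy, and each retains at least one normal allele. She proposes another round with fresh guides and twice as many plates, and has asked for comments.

I recommend changing the parent before spending more on guides, since these ones evidently cut. J774A.1 cells have an active NLRP3 pathway, which WNK1 restrains by helping to replenish chloride and potassium. Cells that lose both alleles may undergo pyroptosis before forming colonies, whereas one allele is enough for protection. Doubling the plates or rescuing small colonies would leave that pressure in place.

Her volume question should not require the inflammasome. She should obtain caspase-1-deficient immortalized macrophages, or remove NLRP3, ASC or caspase-1 from J774A.1 and show that LPS plus nigericin no longer releases IL-1β. She can then repeat the Wnk1 edit and examine 30–40 clones, hoping for a handful of nulls. These need confirmation by sequencing and immunoblot, with sister clones serving as controls. Should inflammasome responses become relevant, she should use Cre to delete floxed Wnk1 and skip cloning.

This diagnosis is provisional, because support for it is limited and may not extend to her line. Recovering nulls with unchanged guides in a deficient J774A.1 derivative would strengthen it.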